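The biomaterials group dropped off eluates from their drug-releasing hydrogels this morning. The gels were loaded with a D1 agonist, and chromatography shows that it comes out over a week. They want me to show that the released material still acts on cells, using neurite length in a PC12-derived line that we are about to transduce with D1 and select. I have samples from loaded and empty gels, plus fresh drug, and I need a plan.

Neurites in this assay build up over days of D1 signaling, and the receptor will respond to dopamine from the cells as well as to drug from a gel. PC12-derived cells store and release dopamine, and selection won't stop that. If I simply pipette eluates onto ordinary cultures, the empty-gel wells will sprout too, and a good formulation could look inactive.

What I need most is to keep D1 blocked until assay day, then free it while taking away the cells' own supply.

1. From transduction, I'll include 10 µM haloperidol, enough to block D1 despite its D2 preference. The cells will live on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine.
2. I'll leave haloperidol in at plating and wash it away thoroughly the following day. Carryover would look like drug that had lost strength in the gel.
3. I'll switch to 10 µM reserpine, which empties dopamine stores by blocking vesicular uptake. It stays in sample and blank wells to the end, or the background will return.
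4. I'll add loaded-gel eluate, equally diluted empty-gel eluate or fresh drug, with 10 µM SKF81297 as the positive control.
5. After 48 to 72 hours, I'll measure neurite length per cell. Activity equals the loaded-gel value minus the empty-gel value, both with reserpine.

Before spending samples, I'll find the wash count and any reserpine lead time that give healthy cells, quiet blanks and a strong positive control. I'll also measure how far untreated D1 cells outgrow the parent line. Reserpine and 10 µM SCH-23390 should each cut that excess, and success with SCH-23390 alone would suggest leftover dopamine or constitutive signaling. Rescue by SKF81297 will show that the cells can still grow neurites. That rescue should be sensitive to 10 µM U0126 and insensitive to 30 µM H89.

The recipe rests on single doses in one line, with no direct dopamine measurement. I'll report whether the eluates are active, but ranking their potency would take further validation.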